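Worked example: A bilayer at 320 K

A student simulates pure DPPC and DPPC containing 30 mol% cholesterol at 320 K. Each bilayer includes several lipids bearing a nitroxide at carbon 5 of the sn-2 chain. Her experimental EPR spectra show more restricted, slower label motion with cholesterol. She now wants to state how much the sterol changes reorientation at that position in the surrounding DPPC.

The label sits on the upper chain, where probe and host can gain similar order yet respond differently in time. Expect the nitroxide to slow about twofold while the host's correlation time hardly moves. Converting the higher order into a narrower cone with unchanged diffusion also misleads. It predicts a speed-up, which slower diffusion can cancel.

The student should therefore fit order and time as separate quantities for both species in both bilayers.

1. Take the cross product of the two N–C bonds for the probe, and of the two C–H bonds at sn-2 carbon 5 for the host. Normalise each to obtain u. A single C–H bond follows different motion.
2. Average C(t) = ⟨P2(u(0)·u(t))⟩ over molecules and time origins, with P2(x) = (3x² − 1)/2.
3. Confirm a plateau, then fit C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S².
4. Compare S and wτ1 + (1 − w)τ2 between compositions.

This expectation rests on limited fluid-phase simulations, and laboratories do not all agree. She should check her host times against NMR relaxation.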